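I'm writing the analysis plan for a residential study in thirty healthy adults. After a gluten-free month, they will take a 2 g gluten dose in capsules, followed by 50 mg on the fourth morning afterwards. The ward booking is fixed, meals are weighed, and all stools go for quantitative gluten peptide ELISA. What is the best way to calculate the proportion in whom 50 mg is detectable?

Your second measurement period sits inside the aftermath of the first treatment. Whenever that happens, the observed rate mixes new responses with late ones, and if the late ones come sporadically, a return to zero won't separate them. Simply counting positives after your second dose would therefore flatter the assay's sensitivity to 50 mg.

Peptides from 2 g can show up a week or more after ingestion, even in someone who has been negative for days, perhaps through gut retention or uneven mixing in stool. Their concentrations overlap those from 50 mg, so a cutoff won't rescue you. The evidence is limited, but the working windows are 0.5 to at least 8 days for the large dose and 0.5 to 3 days for the small. Yours overlap for everyone, so state that this design cannot isolate the later dose.

Within the same booking, you could swap the doses, which is my preference. Otherwise, assign some participants to receive only 2 g, with identical sampling and eligibility rules. Call their positive fraction over the scoring period c, and that of the twice-dosed group q. Assuming independence, true detection is (q − c)/(1 − c). Report that as a group estimate, and leave individual positives marked indeterminate.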